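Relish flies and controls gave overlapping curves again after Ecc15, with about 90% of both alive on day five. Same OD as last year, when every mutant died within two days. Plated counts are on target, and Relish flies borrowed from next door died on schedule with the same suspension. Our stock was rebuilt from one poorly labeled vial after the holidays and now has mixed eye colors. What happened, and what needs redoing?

Your Relish stock is almost certainly contaminated or was rebuilt from the wrong vial. The borrowed mutants died with the same suspension, which clears the bacteria and your technique, and mixed eye colors in a previously uniform stock point to foreign flies. Relish is recessive, so heterozygous offspring survive much like controls. With 90% alive, few of your flies can be homozygous mutants.

Replace the stock with a culture from next door or a stock center. Don't try to rescue it by eye color, which no longer tells you the Relish genotype. Confirm the replacement with single-fly PCR for both mutant and wild-type alleles, and run about a dozen of your current flies alongside, with known controls. A mixture of genotypes suggests contamination, while all wild type suggests the wrong vial or a complete takeover. If you lack genotyping primers, measure Diptericin by qPCR six hours after infection, when true mutants show almost no induction. If your line carried something irreplaceable, recover it through single-male crosses to a third chromosome balancer and genotype each line.

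Redo every experiment that used this stock since the rebuild, including those that looked sensible, and remake any crosses or lines derived from it. Last year's results stand, since those flies had the expected phenotype. Frozen flies can help settle any experiments of uncertain date. Check other stocks rescued at the same time too, as a swap may involve two vials.

For the repeat, expand the new stock for a couple of generations on your food and check that your control matches its background. Use your usual OD with about three vials of 20 age-matched and sex-matched flies per genotype, plus sterile wounding controls, on three separate days. Afterward, keep two labeled copies in separate trays, flipped on different days, and freeze a few verified flies as a PCR reference.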